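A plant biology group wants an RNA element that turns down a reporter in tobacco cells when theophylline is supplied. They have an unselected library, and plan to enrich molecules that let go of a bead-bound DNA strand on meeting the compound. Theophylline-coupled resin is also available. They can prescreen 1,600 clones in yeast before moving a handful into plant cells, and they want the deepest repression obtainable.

**Question 1. What could their plan miss, and what should they add?**

This is Capture-SELEX, so every survivor must first hybridise to the DNA. Aptamers that build the docking site into their own fold are lost regardless of regulatory strength. Alongside about seven capture rounds, the group should take half the library through about ten separate rounds on the resin, eluting with roughly 500 µM theophylline.

**Question 2. Suppose the first 100 clones from a late resin pool show nothing. Should they abandon it?**

No. Resin selects for binding, so an unresponsive majority can conceal an excellent switch. Once capture hits recur, the remaining wells belong to late resin pools. Sampling 3/f clones gives 95% odds at frequency f, meaning 750 for one in 250. They should score each by normalised expression without ligand over that with ligand, then retest outliers in yeast and tobacco.

**Question 3. When is the original plan enough?**

It suits moderate requirements, small screens or ligands whose binding groups are hidden by coupling. Little evidence shows how often resin supplies the winner, so they should compare both routes' top clones.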